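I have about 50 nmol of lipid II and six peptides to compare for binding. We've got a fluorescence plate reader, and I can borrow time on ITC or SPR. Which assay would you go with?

I'd use SPR, because one small liposome batch can cover all six peptides. Make 0.5 mL of 1 mM DOPC with 1 mol% lipid II, which uses 5 nmol, and extrude at 100 nm. Capture on an L1 chip with plain DOPC as the reference, and start with 10 nM to 3 µM peptide, using nisin as a positive control. Keep detergent out of the running buffer and load fresh liposomes between peptides.

Save the remainder for ITC on the best one or two, at roughly 10 nmol per small-cell run. It gives stoichiometry and is your fallback if peptides stick to the chip.

The plate reader is better if they all contain tryptophan that responds to binding. Dye leakage would miss any that bind without making pores.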